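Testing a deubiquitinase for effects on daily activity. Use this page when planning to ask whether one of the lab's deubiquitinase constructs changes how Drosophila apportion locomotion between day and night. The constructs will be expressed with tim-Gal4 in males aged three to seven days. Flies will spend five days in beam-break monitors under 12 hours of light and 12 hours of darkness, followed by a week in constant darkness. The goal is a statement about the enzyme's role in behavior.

A quick comparison with the two parental controls can credit the deubiquitinase with a change that an irrelevant protein would also produce. In young adult males, β-galactosidase and luciferase both shift the day/night balance when driven by tim-Gal4. Plan for this from the first cross.

1. Set up the driven enzyme, its UAS-only control and the driver-only control. These provide the baseline for the enzyme's shift, but neither control makes a Gal4-driven protein, so they cannot establish specificity.

2. Add driven UAS-lacZ and driven UAS-luciferase, each with a UAS-only control. This is the essential step, because these four genotypes show what driving an unrelated protein does. Extra flies of the original genotypes cannot supply that information.

3. Match genetic backgrounds wherever you can, and record all seven genotypes together. This limits the stock and run differences that would otherwise enter the comparison.

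4. Calculate (D − N)/(D + N) for every fly, using mean daytime activity as D and mean nighttime activity as N. The index expresses the balance relative to that fly's overall activity.

5. Estimate each driven line's shift from its own parental controls. Each UAS insertion needs its own baseline because the stocks can differ even without a driver.

6. Compare the enzyme's shift directly with the lacZ shift and with the luciferase shift. These comparisons address whether the identity of the protein matters.

7. Assess period and rhythm strength in constant darkness against the usual parental controls, which remain reasonable for those measures. Do not use a normal result to skip step 6, since the nonspecific shift occurs with no detectable change in either.

8. Word the conclusion according to step 6. A shift resembling the reporters' does not prove that the enzyme does nothing, but it provides no support for a specific role. Assign the enzyme a day/night function only for an effect clearly distinct from theirs.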